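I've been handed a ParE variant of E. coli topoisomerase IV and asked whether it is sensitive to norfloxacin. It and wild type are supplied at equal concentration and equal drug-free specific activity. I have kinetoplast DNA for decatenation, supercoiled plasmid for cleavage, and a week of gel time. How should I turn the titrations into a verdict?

The obvious worry is a half-dead preparation mimicking resistance, but the matched activities dispose of that.

What concerns me is that a standard dose-response summary measures each sample against its own maximum. Scaling misleads whenever the reference behaves differently than assumed. RNA sequencing suffers from this when counts are divided by total reads, although many genes don't track that total, and false correlations result.

My reference would be the cleavage plateau. If it collapses, the half-maximal cleavage concentration (CC50) can look normal or even lower, and I'd pass a resistant enzyme as sensitive. An unchanged catalytic IC50 wouldn't expose it, because the drug can inhibit without trapping many complexes.

So I'll measure height along with midpoint. Using matched enzyme and DNA, I'll titrate to saturation and express linear product as a percentage of input. I'll fit the rise above each enzyme's own drug-free baseline, then calculate variant over wild type across replicates. Preserved plateau and potency will mean sensitive. A markedly lower plateau or higher CC50 will support resistance. With no validated cutoff, I'll report a modest loss as a partial response.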